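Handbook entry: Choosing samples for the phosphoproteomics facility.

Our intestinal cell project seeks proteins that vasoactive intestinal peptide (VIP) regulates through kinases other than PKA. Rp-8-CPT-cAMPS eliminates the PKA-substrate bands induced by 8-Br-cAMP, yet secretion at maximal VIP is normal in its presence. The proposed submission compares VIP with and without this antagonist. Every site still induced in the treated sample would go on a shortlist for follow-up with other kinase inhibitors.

Secretion was tested only at maximal VIP, where one small, saturated PKA pool could sustain it. That result says little about phosphorylation across the cell. Expect an antagonist that eliminates the analog's bands to remove only part of the VIP signal. Many true PKA sites would then be reduced but still induced, and would wrongly enter the shortlist.

1. Measure cAMP, phosphorylation and secretion over matched VIP doses. Each has its own reserve, so none can stand in for another.

2. Blot VIP and analog samples at doses giving similar phosphorylation. Calculate inhibition as 1 − (gain over basal with antagonist)/(gain over basal without it). This is the essential check, because it shows how much signal survives in the samples you would submit.

3. Repeat with H89, since an ATP-site inhibitor may rank the two stimuli in reverse. H89 also hits other kinases, so confirm with PKI and an inactive control. Check delivery by blot, because permeant PKI can fail and expression may be needed.

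4. Run complete secretion curves with the inhibitors. Record the maximum and the fold shift, 10^(control pEC50 − inhibited pEC50). A shift of a few fold can reveal a PKA contribution that the top dose hides.

5. If secretion's resilience needs explaining, inhibit adenylyl cyclase at submaximal VIP. Well-mixed cAMP proportional to dose predicts a 1/f shift when a fraction f of synthesis remains, while no shift suggests local saturation. Check for resistant cyclase by confirming that cAMP and bands fall and testing whether a weaker cAMP-generating receptor is more vulnerable.

6. Add a verified PKI condition to the submission. Shortlist sites whose induction is essentially undiminished by both PKI and antagonist, and treat them as candidates, since inhibition may be incomplete.

The supporting evidence is thin and comes from smooth muscle, so rely on your own pilot for magnitudes.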